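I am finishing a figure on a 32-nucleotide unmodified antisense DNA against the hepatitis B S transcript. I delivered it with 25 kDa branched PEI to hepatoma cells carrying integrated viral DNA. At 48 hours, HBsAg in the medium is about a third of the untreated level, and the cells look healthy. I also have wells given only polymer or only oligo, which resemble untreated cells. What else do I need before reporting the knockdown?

You need wells given a non-targeting 32-mer complexed with PEI. The polymer and short DNA together can remove half or slightly more of secreted HBsAg without harming cells, although neither does so separately. Your present controls cannot reveal that.

Rerun the experiment with an unmodified, single-stranded control at the same dose and PEI-to-DNA mass ratio, and titrate both oligos in parallel. Divide the antisense signal by the control signal and subtract the result from one. Should the control leave half of the HBsAg, your remaining third would mean about 33% specific knockdown instead of 67%. Plot both groups relative to untreated cells as well, because the correction presumes that the two effects multiply.

Next, test whether S RNA falls relative to that control. Repeat the pair in a different transfection reagent, confirming entry with a labeled oligo. If the drop requires PEI and leaves RNA and HBeAg untouched, the complex is the likely cause. This behavior has been characterized in few cell models, so measure your baseline instead of borrowing my estimate.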